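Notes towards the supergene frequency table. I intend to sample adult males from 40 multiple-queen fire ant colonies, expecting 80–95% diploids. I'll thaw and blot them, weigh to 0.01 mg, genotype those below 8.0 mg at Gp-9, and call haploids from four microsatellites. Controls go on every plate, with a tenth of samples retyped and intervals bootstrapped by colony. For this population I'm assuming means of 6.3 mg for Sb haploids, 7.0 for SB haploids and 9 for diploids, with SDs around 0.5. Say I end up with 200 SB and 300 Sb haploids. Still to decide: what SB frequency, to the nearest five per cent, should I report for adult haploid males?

The weight cutoff could preferentially discard SB haploids, since they are heavier. However, 8.0 mg is two SDs above their mean, so with roughly normal weights only about 2.3% are lost. For Sb it is 3.4 SDs above the mean, and losses are negligible. Correcting adds about five SB males, moving the frequency from 200/500, or 40.0%, to 205/505, or about 40.6%. Reaching 42.5%, where the rounding changes, would require losing about 10% of SB haploids, over four times the expected loss. Light diploids that pass the cutoff will almost all be removed by genotyping. I will report an SB frequency of 40%, with the colony-bootstrap interval.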